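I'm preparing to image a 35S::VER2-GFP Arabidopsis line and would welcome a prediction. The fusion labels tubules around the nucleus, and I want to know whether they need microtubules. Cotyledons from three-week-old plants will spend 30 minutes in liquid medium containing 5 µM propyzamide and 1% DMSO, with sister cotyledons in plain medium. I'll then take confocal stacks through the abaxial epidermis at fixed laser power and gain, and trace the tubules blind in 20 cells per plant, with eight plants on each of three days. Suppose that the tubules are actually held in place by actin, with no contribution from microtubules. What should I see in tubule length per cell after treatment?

Traced length reports how much GFP-labelled structure is bright and continuous enough to follow. Propyzamide binds tubulin and leaves actin filaments essentially intact over a short exposure, so tubules supported only by actin could shorten only through some other effect of the treatment.

The obvious candidate is DMSO, which the treated cotyledons receive and their sisters do not. DMSO can disturb membranes and actin, and any such effect would be credited to propyzamide. However, marked disruption generally takes several percent or longer exposure, whereas plant cells usually keep their actin networks and streaming through 30 minutes at 1%. A solvent effect large enough to mimic tubule collapse is unlikely. Immersion and mounting are shared by both groups.

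The opposite concern is that the drug might barely act. The cuticle slows entry, and 5 µM for 30 minutes may leave some microtubules standing. That cannot alter the prediction for actin-supported tubules, but it matters when reasoning backwards, because microtubule-dependent tubules could also survive an incomplete treatment.

Tubule length per cell should therefore be about the same in treated and control cotyledons, with a ratio near one and the perinuclear pattern preserved. Adding 1% DMSO to the control is an easy improvement, though unlikely to change that result. To read an unchanged length as microtubule independence, confirm depolymerisation in a tubulin marker line treated identically. Positive evidence for actin would require disruption of the tubules by a drug such as latrunculin B.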